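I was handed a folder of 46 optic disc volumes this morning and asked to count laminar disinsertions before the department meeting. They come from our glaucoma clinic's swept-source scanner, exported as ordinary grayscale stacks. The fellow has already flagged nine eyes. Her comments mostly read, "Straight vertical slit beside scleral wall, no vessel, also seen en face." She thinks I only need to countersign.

Vertical slits hugging the sclera make me pause, because scleral birefringence can draw exactly that shape. The collagen alters polarization, and a conventional detector loses signal from intact tissue. That needs no vessel and shows en face too, so her checks cannot settle it.

"Swept-source" tells me nothing about the detector. I'll ask whether ours records two orthogonal polarizations and how it combines them. If the exports are already polarization-independent, this worry disappears.

Otherwise, I need dense rescans of those nine on a polarization-diversity system, with reference powers matched and complex signals saved. I'll hunt for each slit in |E1 + E2|² first, or I might declare it gone while viewing the wrong slice. Then I'll switch to |E1|² + |E2|², checking en face pairs too. Slits that close come off the count, and unshadowed survivors stay.

If rescanning must wait, my slide will name the device and say, "Suspected marginal defects; birefringence artifact not excluded." I expect most are real, but I have no dependable rate to subtract. I'll list central holes separately and see whether dropping a few slits changes our message.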